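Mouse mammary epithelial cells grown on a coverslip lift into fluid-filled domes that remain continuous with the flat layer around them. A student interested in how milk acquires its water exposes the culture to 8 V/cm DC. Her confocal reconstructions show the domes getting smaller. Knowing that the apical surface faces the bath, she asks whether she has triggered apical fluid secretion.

**1. Why can she not yet call this secretion?**

The field may also be steering the whole layer across the coverslip. Such electrotaxis can turn inflation into deflation, probably by disrupting the dome's attachment. Tracking would expose the movement without showing what a stationary dome does.

**2. What experiment would answer her question?**

She should halt migration by partial PI3K inhibition, titrating LY294002 around 25 µM on flat layers at 8 V/cm. Too much can reverse their travel. With silicone stencils removed, she should dose an hour ahead and throughout, crossing drug or no drug with field or sham. Crucially, a dome counts only if its neighbors stay below a speed cutoff chosen from shams, blind to volume.

**3. What should she expect, and how certain is it?**

Stationary domes should gain volume over baseline relative to drugged shams, because field-driven flow seems to enter lumens regardless of polarity. Support in domes is limited to one kidney line and one inhibitor. She should check that her own domes shift from shrinking to swelling as local speed declines.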